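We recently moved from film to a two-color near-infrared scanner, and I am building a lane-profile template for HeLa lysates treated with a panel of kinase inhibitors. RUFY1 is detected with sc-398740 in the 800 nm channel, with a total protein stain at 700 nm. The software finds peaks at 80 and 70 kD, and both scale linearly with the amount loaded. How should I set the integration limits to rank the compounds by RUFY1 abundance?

The catalog number is what stands out. In HeLa lysate, sc-398740 picks up long RUFY1 at 80 kD, but its 70 kD signal stays put when RUFY1 is knocked down. That peak is non-specific even though it sits where the short isoform belongs. A new scanner cannot change what the primary antibody binds, and an unrelated protein dilutes linearly too.

Set the limits around the upper peak only, and anchor the baseline outside both peaks. If they overlap, run your gels longer. Divide the baseline-corrected area by that lane's total protein signal, then by the mean vehicle value on the same membrane. Rank on this number and export it as long-isoform RUFY1. For total RUFY1, you would need an antibody shown to detect both forms specifically.

Integrating across both would shrink your hits. With equal starting peaks and a constant lower one, an 80% loss would register as 40%. An inhibitor that altered the cross-reacting protein could also reorder your ranking.

Support for this assignment is slim, so test the template on an all-isoform knockdown with your own lot.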